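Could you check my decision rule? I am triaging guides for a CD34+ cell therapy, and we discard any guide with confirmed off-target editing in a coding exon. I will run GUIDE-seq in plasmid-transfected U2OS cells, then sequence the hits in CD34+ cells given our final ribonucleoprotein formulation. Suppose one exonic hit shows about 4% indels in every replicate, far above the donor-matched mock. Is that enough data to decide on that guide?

Yes, it is. A cell-line hit list becomes misleading when you use it to clear a guide, because all its sites can be at background in CD34+ cells while others, found only by prediction, are edited. A claim of specificity therefore needs both sets sequenced in those cells. You, however, would be rejecting a guide on a reproducible positive in the intended cells under the intended conditions. Finding more sites could not undo that exonic edit. Discard the guide without enlarging its panel, and move to the next candidate.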